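Skimming the colony counts, I would have said that Candida mutants without trehalose were already dead in their flask. In fact, many die in the saline used to dilute them, probably from osmotic shock. The counting procedure creates part of the loss that it reports.

My other reading concerned bone precursor cells, which show a stress signal for hours after replating, even without any drug. Membrane tension during spreading may be responsible. In both, an unremarkable handling step produces something that I would have called a property of the cells.

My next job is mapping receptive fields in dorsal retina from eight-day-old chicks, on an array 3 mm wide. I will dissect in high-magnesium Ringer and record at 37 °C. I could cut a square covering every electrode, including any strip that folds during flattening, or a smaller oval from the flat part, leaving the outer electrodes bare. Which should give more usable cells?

Either way I am applying force to live tissue just before testing it, and it may react. My cuts are the equivalent of the dilution or replating. What I couldn't deduce from those cases is that bird retina propagates its reaction: a local injury can start spreading depression, a depolarising wave that suppresses the entire piece. The square could cover more electrodes and yield fewer cells.

Corners tend to trigger these waves in chicks, even with raised magnesium. That rests on practical observation, but I would rather leave much of the array bare than risk the whole piece. I'll take the oval, about 2 mm across, from retina that has never folded, and smooth away every corner. After transfer, I'll trim off the forceps marks, keeping the edge curved.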